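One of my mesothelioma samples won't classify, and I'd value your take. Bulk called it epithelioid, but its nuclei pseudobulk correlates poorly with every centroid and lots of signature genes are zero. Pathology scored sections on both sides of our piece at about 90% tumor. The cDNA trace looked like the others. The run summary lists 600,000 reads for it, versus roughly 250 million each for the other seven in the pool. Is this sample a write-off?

No, it's probably just undersequenced. At 600,000 reads it has about 0.2% of the others' depth, which explains the zeros and poor correlations. With normal cDNA, I'd check these in order:

1. Look for its index among the undetermined reads and check the sample sheet. If roughly 250 million reads are sitting there, correct the entry and demultiplex again.
2. If they aren't, check the final library's trace and qPCR concentration. A good library means it was underpooled, so resequence to match the others and merge the reads.
3. If the library is weak or mostly adapter dimer, rebuild it from the leftover cDNA, which needs no new tissue.

Before paying for full depth, confirm its share with a small spike-in run. Then redo cell calling and classification, disregarding the current result.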